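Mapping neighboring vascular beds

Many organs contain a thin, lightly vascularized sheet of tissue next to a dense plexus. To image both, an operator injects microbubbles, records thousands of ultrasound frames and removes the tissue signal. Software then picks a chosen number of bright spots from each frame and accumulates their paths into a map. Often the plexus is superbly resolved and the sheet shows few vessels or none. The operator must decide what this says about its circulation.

Begin by switching off the limit on spots and running the same frames again. The software cannot tell that a bright spot is a bubble, and residual tissue and noise probably claim places ahead of faint, real echoes. An entire bed can thus be lost under a limit comfortably above the true bubble count. Evidence for this is qualitative and narrow, so judge your own rerun: branching vessels in the sheet, with only scatter in an avascular area, show that the limit concealed them. Turn to anatomy, flow or acquisition only afterward.

The rerun is unsuitable for measurement because it also accepts false spots. Clean the data before locating bubbles. Register the images, then apply singular value filtering over about 800 frames, cutting at the first inflection. If tissue persists, add a high-pass filter near 50 Hz, or lower for slow flow. Subtract one standard deviation of the avascular area's intensity everywhere, and treat approaching and receding flow separately. Finally, fit Gaussian peaks and retain tracks spanning 10 or more consecutive frames. Counts should now be reasonable on their own, and the avascular area almost clear.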